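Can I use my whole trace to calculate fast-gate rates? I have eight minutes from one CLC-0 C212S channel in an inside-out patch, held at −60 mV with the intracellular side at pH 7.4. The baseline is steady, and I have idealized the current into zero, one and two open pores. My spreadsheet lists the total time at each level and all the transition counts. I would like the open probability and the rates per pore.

Yes, go ahead with the whole trace. Extra editing is needed when the slow gate shuts both pores often enough to inflate the zero-current time, which lowers the apparent open probability and opening rate. That happens in Y512A at your voltage and pH, and even your mutant inactivates more at pH 5. However, you have C212S at pH 7.4 and −60 mV, where slow closures are essentially undetectable.

Call the times with zero, one and two open pores T₀, T₁ and T₂, and let Nᵢⱼ count transitions from level i to level j. The open probability is Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). The opening rate per pore is (N₀₁ + N₁₂)/(2T₀ + T₁), and the closing rate is (N₂₁ + N₁₀)/(2T₂ + T₁).

As in any single-channel analysis, correct for missed events if the dwells approach your filter's dead time. Confirm that the three occupancies are close to (1−Po)², 2Po(1−Po) and Po², and report your values with the recording conditions.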